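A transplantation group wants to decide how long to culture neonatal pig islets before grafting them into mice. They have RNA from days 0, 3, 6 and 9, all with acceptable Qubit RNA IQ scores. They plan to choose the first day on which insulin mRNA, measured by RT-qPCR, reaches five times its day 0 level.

A quick calculation could mistake better RNA for maturation. Measured template equals abundance times the fraction surviving, so apparent rise = true rise × (later survival / baseline survival). Acinar RNase probably lowers baseline survival: presume an RNA integrity number (RIN) around 2 to 3 on days 0 and 1. Reference genes may degrade differently, and limited evidence suggests IQ can pass such poorly amplifying RNA. Measure RIN by electrophoresis and require similar values, ideally 7 or more. If day 0 fails, redefine the threshold against day 3.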